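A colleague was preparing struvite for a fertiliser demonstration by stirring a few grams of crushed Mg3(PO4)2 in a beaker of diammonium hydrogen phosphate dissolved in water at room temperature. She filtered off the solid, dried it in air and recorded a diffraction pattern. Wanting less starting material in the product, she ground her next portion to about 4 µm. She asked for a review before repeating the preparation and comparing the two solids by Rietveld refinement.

Her plan is sound, and she should use the ground powder. Large grains dissolve slowly and can leave unreacted cores, so reducing their size is a reasonable first remedy.

Grinding can backfire when these ingredients are packed into a glycerol paste that contains no water. Such a paste sets as water seeps inward, and fines probably slow the seepage enough to favour the lower hydrate, dittmarite. Her grains are suspended in stirred water. There is no packed body to penetrate and no glycerol to displace, so the added surface is freely available for reaction.

She should hold the concentration, temperature and stirring time constant, and dry both solids without heating, since heat can decompose struvite. After refinement, she should convert the weight fractions to moles and report the share of magnesium found in the products, counting three magnesium atoms for each unit of starting material. If too much remains unreacted, longer stirring is the next thing to try. Nothing here calls for keeping a coarse fraction.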